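At pH 7.4, the protease caspase-8 cuts the cell-death protein gasdermin E only weakly. At pH 6.5, which stressed cells can reach, it does markedly better, for unknown reasons. Standard buffer therefore undersells it beside other proteases.

Pectate lyases, which soften plant tissue, vary widely in their preferred acidity. Injected into leaves in one common buffer, a capable enzyme can seem almost dead. In both cases, the score partly records how well the test suits the contestant.

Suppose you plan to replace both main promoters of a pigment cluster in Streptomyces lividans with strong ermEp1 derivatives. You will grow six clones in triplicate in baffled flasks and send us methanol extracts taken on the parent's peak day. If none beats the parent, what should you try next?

Your collection day was chosen for one competitor, and any that peak elsewhere will be caught below their best. The day is your buffer and the clones are your enzymes, so you could discard a good, late producer.

For pamamycins in S. albus, these nominally constitutive promoters can postpone first product from about 12 h to 24 h and prolong accumulation by days. In your host this is only a suspicion, but unlike pH, time can be scanned within one flask.

Before building anything stronger, send us parent and clone samples every 12 h for at least 96 h, continuing until pigment levels off, with dry weights. Compare each strain at its own maximum. Then use reporter fusions to measure separately when each promoter starts, how strong it becomes and how the two are balanced.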